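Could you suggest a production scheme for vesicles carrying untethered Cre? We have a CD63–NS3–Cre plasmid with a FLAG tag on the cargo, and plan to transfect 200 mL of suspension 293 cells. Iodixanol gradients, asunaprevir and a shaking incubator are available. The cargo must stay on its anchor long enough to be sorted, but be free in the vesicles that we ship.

When one event must precede another, it is tempting to block the second and let it catch up after purification. That gambles on an isolated product supporting a reaction as the cell did, which it may not.

Here the gamble fails. Asunaprevir gives you vesicles with nearly all their Cre tethered, and washing them and warming for as long as 72 hours doesn't free it. Nobody has established why. You would ship mostly fusion protein.

Fortunately, NS3 appears to cut slowly enough to give the right order unaided. Grow the main culture serum-free at 37°C with no inhibitor, collect at 48 hours and purify at 4°C. Give one small culture 3 µM asunaprevir to mark the uncut band. Blot for FLAG, expecting free Cre alongside some fusion, and check its enclosure with proteinase K, with and without detergent. Ship at −80°C with no maturation step.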